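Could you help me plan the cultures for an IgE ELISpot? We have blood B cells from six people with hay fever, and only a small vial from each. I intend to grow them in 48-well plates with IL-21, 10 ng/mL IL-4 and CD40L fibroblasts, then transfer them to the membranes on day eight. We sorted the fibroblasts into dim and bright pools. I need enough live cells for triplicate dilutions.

The customary choice is bright feeders with IL-4 at every feed, but that can give the poorest recovery. IL-4 can lower viability in IL-21 cultures at a tenth of your dose, and abundant CD40L per feeder deepens the loss. Reporting spots per live cell plated would conceal how many cells you had lost.

1. Make the dim pool your default, at roughly four fibroblasts per B cell. Too few dim feeders can cost half your yield or more.
2. Supply 10 ng/mL IL-21 at seeding and each medium change. Give IL-4 on day zero only.
3. Using spare cells from several donors, try 0, 0.1, 1 and 10 ng/mL IL-4 on each pool in randomised replicate wells. Dim and bright are relative, and the supporting evidence is narrow, so your pools need this check.
4. On day eight, calculate IgE-secreting cells per culture as spots ÷ live B cells plated × live B cells recovered.
5. Choose the smallest dose that provides countable spots and fills your triplicates. Confirm it in a fresh donor before thawing the patient vials.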